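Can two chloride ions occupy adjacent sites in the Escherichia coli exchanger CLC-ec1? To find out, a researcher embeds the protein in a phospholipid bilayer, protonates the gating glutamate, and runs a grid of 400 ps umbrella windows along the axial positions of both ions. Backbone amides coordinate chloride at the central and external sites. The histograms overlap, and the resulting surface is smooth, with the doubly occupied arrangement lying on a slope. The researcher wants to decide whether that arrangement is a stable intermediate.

This surface cannot yet settle the question. The side chain of F357 points away from the ions, but its χ1 torsion couples to an amide lining both sites. Occasional flips leave short windows with unequilibrated rotamer mixtures, which can turn a real minimum into a slope several kcal/mol uphill. Overlapping ion histograms do not detect this. Nor does a crystallographic start prevent it, since the preferred rotamer changes with occupancy.

First, plot side-chain torsions window by window for every residue lining the sites, even those offering only backbone atoms. Note rare flips and shifts with occupancy. A torsion that flips many times per window needs no restraint.

Second, and most importantly, compute a complete ion map for each slow rotamer. For F357, use χ1 near −160° and near −70°. Within each map, apply the same dihedral restraint everywhere, only strong enough to stop flips. Bias each ion separately, using 0.5 Å spacing and 20 kcal/mol/Å², and run WHAM on each set alone.

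Third, compute the torsional free-energy profile for empty, singly occupied and doubly occupied sites. Try windows every 10° at 20 kcal/mol/rad², stiffening them where barriers go unsampled. Begin from both rotamers, and treat disagreement as incomplete convergence.

Fourth, label each map as conditional on its rotamer, because the energy zeros are unrelated. For an equilibrium answer, calculate

W(z) = −kT ln Σₛ pₛ exp{−[Wₛ(z) − Wₛ(z₀)]/kT},

where pₛ is the population of rotamer s at reference ion positions z₀, and Wₛ is its map corrected for the restraint's within-basin bias. Alternatively, bias χ1 as a third coordinate. Both routes are standard but unvalidated for this example, so compare them if the conclusion is close.

Last, check consistency. If one rotamer stabilizes double occupancy, the torsional profile with two ions should in turn favor it.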